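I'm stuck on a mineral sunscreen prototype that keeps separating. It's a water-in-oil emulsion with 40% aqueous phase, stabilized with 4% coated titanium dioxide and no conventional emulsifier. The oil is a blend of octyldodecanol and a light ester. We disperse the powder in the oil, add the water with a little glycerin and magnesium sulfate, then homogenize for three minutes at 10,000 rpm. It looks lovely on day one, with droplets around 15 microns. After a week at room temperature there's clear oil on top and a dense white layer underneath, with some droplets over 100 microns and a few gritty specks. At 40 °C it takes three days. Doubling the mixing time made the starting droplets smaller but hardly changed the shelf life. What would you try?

Your droplets are most likely coalescing because the powder anchors poorly, which extra mixing won't fix. I'd try these in small batches:

1. Replace half or more of the octyldodecanol with a nonpolar oil, since fatty alcohols can keep coated particles too oil-wetted. Alternatively, try a less hydrophobic grade.
2. Mill the powder into the oil first, and try 6% for better coverage. Specks that dissolve in water are probably salt, while those that persist suggest agglomerates.
3. Add 0.5 to 1% activated disteardimonium hectorite to slow the settling that leaves clear oil.

Compare droplet sizes against your current formula after three days at 40 °C. If they all coarsen, add 1 to 2% polyglyceryl-3 polyricinoleate or PEG-30 dipolyhydroxystearate, the most dependable fix if you can accept an emulsifier. Recheck SPF afterward.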